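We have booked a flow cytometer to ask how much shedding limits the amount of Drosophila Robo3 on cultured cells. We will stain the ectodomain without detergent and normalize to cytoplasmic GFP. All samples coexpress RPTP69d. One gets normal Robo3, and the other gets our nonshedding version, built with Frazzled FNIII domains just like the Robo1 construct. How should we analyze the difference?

Your nonshedding sample borrows a Robo1 design. Robo3 built that way remains cleavable in culture and loses detectable RPTP69d binding, along with the resulting surface boost, so the difference would not measure shedding.

First identify the cleaved terminus by mass spectrometry and mutate narrowly around it. Use blots to require less released ectodomain and a lower fragment / (fragment + full-length), and confirm RPTP69d and Slit co-immunoprecipitation. Then, within matched GFP gates, check that adding RPTP69d raises staining / GFP as it does for wild type. This route is unproven, so compare only candidates that pass.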